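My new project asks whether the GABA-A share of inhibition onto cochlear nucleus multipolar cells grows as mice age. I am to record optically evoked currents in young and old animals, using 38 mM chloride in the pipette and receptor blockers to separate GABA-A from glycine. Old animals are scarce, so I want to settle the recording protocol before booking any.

A small GABA-A current won't necessarily mean a small conductance. In this preparation its reversal can fall some 30 mV below the chloride prediction and 10–15 mV below glycine's. Between the two reversals, inward glycine current can even cover up outward GABA-A current. I could misjudge the share at either age.

Since the picture isn't consistent between labs, I need both reversals from our rig, in around five cells per age. With caesium and 3 mM QX-314 inside, I'll cover −107 to +13 mV in random 10 mV steps. A second pass in 2 µM strychnine gives GABA-A, subtraction gives glycine, and 10 µM gabazine should leave nothing. I'll correct the voltages for junction and series resistance errors, and run sham washes to measure drift. A barely detectable component leaves that check undecided.

Clearly matching reversals would let me use one voltage well away from them. Otherwise I'll take slopes at −60 mV, accepting that their advantage here rests on reasoning alone. For each cell, I'll report the GABA-A slope divided by the sum of both slopes.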